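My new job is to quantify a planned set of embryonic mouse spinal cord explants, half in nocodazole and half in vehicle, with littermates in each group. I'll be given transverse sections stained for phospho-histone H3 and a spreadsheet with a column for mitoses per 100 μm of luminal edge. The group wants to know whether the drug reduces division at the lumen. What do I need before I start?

That column has a denominator the drug might alter. I know that 10 μM nocodazole lengthens the apical surface about 1.2–1.3-fold in embryonic day 13 mouse cerebral wall slices, which would make a constant number of mitoses read about 20% low. I can't import that factor, since labs don't all agree on the effect and its size isn't established in spinal cord. I have to look in these explants.

So I need uncropped images. At matched levels, I'll follow the luminal edge from roof plate to floor plate on the very sections I score. Treated length over vehicle length gives me my factor. If the surface keeps its size, the existing column will do. If it lengthens, treated density times my factor is a workable corrected value.

That only handles the dorsoventral direction. Any spreading along the cord would leave fewer cells in each section without showing in my trace, so I won't call a slight leftover gap a migration defect. I'll request full cross-sections and add columns for length and corrected density today.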